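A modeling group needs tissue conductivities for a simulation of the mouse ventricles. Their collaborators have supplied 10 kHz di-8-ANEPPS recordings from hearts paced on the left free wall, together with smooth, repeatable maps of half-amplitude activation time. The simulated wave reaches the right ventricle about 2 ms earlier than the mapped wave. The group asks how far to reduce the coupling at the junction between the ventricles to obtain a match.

Fitted coupling inherits any error in the activation times, so begin with how the signal forms.

A detector sums light from several depths. Over the thin right wall, some probably comes from the septum, which may activate later. Idealize the normalized upstroke as a fast local rise of height a and duration r, followed by a slow rise of height 1 − a and duration s. Measured from onset, local activation occurs at r/2.

If a is at least 0.5, the total signal reaches half amplitude at

t50 = r/(2a).

If a is smaller, the crossing falls in the slow phase, at

t50 = r + s(0.5 − a)/(1 − a).

Both exceed r/2 whenever a second phase exists. The bias repeats on every beat and can be about 2 ms, enough to explain the entire mismatch. The steepest slope, however, stays within the fast phase, which leads to this procedure.

1. Classify minimally filtered upstrokes as uniform, slow then fast, or fast then slow. Map the classes and see whether the last coincides with late activation.
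2. Retime all sites at the peak Savitzky–Golay derivative. Use the shortest window giving a stable peak, and confirm that the peak lies on the initial fast phase.
3. Map t50 minus derivative time, and recalculate delays and velocities.
4. Obtain unipolar electrograms and time their steepest downstrokes, because in real tissue retiming removes only about half the error.
5. Calculate error as the mean time of the surrounding optical sites minus the electrode time. Summarize it by region and shape, expecting values near zero for uniform rises.

Reduce coupling to fit such a small lag over two-phase sites only if electrodes confirm it. Without them, report both timings and leave the junction unchanged. Do not subtract a fixed correction, since these error sizes rest on little evidence and may vary with optics, wall thickness and activation sequence.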